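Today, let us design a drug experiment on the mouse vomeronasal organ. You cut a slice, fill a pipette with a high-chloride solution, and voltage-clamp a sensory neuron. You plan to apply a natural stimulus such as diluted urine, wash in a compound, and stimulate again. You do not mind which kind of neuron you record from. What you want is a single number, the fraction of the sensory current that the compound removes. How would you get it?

That number comes from two peaks, and it is only as good as your measurement of each. Take adult mice with one or both copies of the type 3 InsP3 receptor gene deleted. At −70 mV, 1:100 urine gives you about three picoamperes. Block a fifth, and you are hunting for less than one. Now give a responsive apical neuron 10 nM estradiol disulfate, called E1050. You get several hundred picoamperes, and the same fifth is tens of picoamperes.

Will that serve for a drug test in your mice? It is well worth an attempt, so find out. Apply vehicle, then five pulses of five seconds, four minutes apart. Count how many cells respond, and watch whether the peaks stay large and alike.

When they do, add the compound, take one minus the drug current over the control current, and wash out to see recovery. Always use that same cell's control, because cells differ by hundreds of picoamperes. Keep urine for questions about urine or about both layers. For today's question, load the stimulus pipette with E1050.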